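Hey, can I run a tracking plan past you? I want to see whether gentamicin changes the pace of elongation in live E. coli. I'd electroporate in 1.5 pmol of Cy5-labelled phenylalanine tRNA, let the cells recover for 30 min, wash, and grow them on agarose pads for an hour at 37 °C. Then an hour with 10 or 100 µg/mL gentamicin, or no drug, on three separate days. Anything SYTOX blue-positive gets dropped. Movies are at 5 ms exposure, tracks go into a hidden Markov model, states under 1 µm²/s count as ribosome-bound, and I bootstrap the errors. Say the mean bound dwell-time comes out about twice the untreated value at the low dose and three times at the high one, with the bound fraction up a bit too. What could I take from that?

The comparison rests on a slow track meaning the same thing with and without drug, so I'd first ask whether gentamicin gives tRNA something else to stick to. It is a polycation that binds RNA, and mistranslation produces protein aggregates. But a small drug binding to tRNA would barely change its diffusion. To get below 1 µm²/s, the tRNA would have to attach to something large, and do so often or long enough to double or triple the mean dwell. Substantial long-lived trapping on top of normal translation would tend to raise the bound fraction markedly, whereas yours rises only a little. Gentamicin's known inhibition of translocation is a much likelier explanation.

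Bleaching and tracks leaving focus also needn't cancel, because longer binding events are cut short more often. However, a hidden Markov model estimates dwell from transition probabilities, so it doesn't need to see every event whole. Normal dwells should be roughly a tenth of a second, which 5 ms imaging resolves well. Truncation would mostly cost precision or compress the difference, and is unlikely to create a threefold increase.

The SYTOX filter will probably remove more treated cells, particularly at the high dose. That could leave you with the less affected ones, which would understate the effect across the population. I'd report the excluded fraction for each condition.

So you could reasonably conclude that gentamicin slows elongation in a dose-dependent way, by roughly twofold and threefold in cells with intact membranes, while tRNAs continue to cycle through ribosomes. The modest rise in bound fraction fits, because slower ribosomes also recruit tRNAs less often, lengthening the wait between bindings. Each dwell spans about two elongation cycles as the tRNA passes through the A and P sites, so these are average slowdowns around phenylalanine incorporation. They won't identify the delayed step or tell you how accurate the translation is.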